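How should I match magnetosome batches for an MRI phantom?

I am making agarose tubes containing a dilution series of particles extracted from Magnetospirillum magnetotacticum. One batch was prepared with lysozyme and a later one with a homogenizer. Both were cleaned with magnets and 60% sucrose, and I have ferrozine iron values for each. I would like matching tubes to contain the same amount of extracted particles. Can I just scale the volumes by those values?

An iron value includes everything in the digest, including bacteria that never broke open. These can accompany magnetosomes through both of your cleanup steps, and magnetite may account for only 25–45% of their iron. Broken cells shed the remainder during washing. Matching by iron could therefore leave you short of free particles in the less thoroughly lysed batch, probably the lysozyme one.

Stain saved samples from before and after lysis with a permeant DNA dye, and count the cells to find the fraction left whole, u. The fractional excess in your reading is k × u / [f × (1 − u)]. Try 0.25–0.45 for f, the magnetite share of cell iron, and 0–1 for k, the recovery of cells relative to free particles. With 8% left whole, the excess could reach about a third, whereas with 1% it is at most about 4%.

That calculation has not been validated as a correction, so inspect the suspensions too. Look through plenty of low-magnification electron microscope fields, and disrupt and repurify any batch containing cells. Scale your volumes from fresh ferrozine readings once both are clean.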